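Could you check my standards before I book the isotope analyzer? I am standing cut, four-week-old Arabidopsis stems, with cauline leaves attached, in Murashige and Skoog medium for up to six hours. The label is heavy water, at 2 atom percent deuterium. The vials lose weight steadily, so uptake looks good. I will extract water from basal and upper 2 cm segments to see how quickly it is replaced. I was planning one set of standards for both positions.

Use one set of standards, running from natural abundance to slightly above the enrichment of your feed. That brackets both positions throughout the experiment.

A separate low range matters when cut stems are fed labeled phenylalanine. The lignifying base seems to strip that precursor from the xylem and consume it, so free label higher up is some 20–30 times lower despite brisk uptake. Your tracer is the water itself. Metabolism uses a negligible share of the flow, and the base cannot selectively remove the heavy water to any useful degree.

Go ahead with your time course. Cover the vial openings to limit evaporation, and save samples of both the feed and unfed stems. At each harvest, blot the segments and seal them immediately. Calculate the fraction of water replaced as (sample − unfed)/(feed − unfed), with all values in atom percent, and plot it against time for each position.

Upper segments may lag at first because water takes time to arrive and exchange. Your standards already cover those early readings.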